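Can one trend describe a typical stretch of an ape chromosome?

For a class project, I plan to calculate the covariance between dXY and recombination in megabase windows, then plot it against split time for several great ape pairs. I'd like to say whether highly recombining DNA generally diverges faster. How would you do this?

Most people would pool every window, but that can give the wrong sign for the interior. At least one ape chromosome has a positive, rising covariance overall and a negative, falling one in its middle half. Its ends hide the difference.

Reports from different labs conflict, so fit both slopes yourself. Resample the same genomic blocks across pairs for intervals, and try a second trim. Claim a reversal only if the overall interval sits above zero and the interior stays below. Put both lines on your project's plot.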